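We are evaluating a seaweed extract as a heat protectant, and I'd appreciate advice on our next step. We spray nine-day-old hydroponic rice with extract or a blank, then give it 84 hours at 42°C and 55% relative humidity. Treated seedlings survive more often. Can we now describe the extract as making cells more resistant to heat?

Not yet, because a spray that only slows transpiration could do this. Prolonged heat can fatally dehydrate shoots even while roots stand in solution. Repeat extract and blank at both 55% and near-saturated humidity, replenishing daily, and count survivors ten days after heating. Blanks should fare better in saturated air despite reduced evaporative cooling. If the extract's benefit diminishes there, credit water conservation for part of it. A lasting benefit suggests other protection too. Adjust the duration if everything survives. I'm extrapolating from limited genotype evidence, so verify with leaf water content and temperature.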